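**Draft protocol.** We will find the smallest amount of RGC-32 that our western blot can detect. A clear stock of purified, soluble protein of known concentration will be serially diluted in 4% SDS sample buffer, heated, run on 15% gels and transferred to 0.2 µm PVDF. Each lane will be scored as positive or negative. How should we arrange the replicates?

**Comments.** A small protein might pass through the membrane, but the fine pore size already addresses that.

Scoring blank lanes after a single preparation method can be treacherous, because material that never leaves the specimen looks absent in every replicate. In B cells, RGC-32 can go unseen in 4% SDS and appear when 300 mM NaCl is added. Such a shortfall requires a specimen from which the protein must be released. Yours is already pure and dissolved, with no cellular material to retain it, so the buffer can stand and ordinary replication will do.

1. Prepare an independent twofold dilution series on each of three days.
2. Run each beside a buffer blank, keeping transfer, antibody and exposure constant.
3. Report the lowest amount of purified protein that exceeds background in all three runs.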